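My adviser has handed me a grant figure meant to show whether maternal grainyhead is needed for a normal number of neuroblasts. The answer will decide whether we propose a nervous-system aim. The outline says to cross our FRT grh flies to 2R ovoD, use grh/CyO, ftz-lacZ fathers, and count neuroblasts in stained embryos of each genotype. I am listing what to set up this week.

Embryos without maternal product come from mutant germline clones, so their mothers must survive first. Mine wouldn't, because grh is lethal over that ovoD chromosome, whose insertion probably disrupts it.

I'll put grh over a matching FRT ubi-GFP chromosome, induce clones in larvae with hsFLP, use non-GFP fathers, and hand-select dark embryos before fixing.

I also can't equate absent lacZ stripes with zygotic loss, since maternal grh loss may hide them. If well under half stain, I'll need another validated marker or must leave that genotype unassigned. Wild-type fathers will answer the maternal question directly.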